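When does a sample stop changing? Consider a DNA-copying reaction that is cooled so that leftover primers can be digested. The polymerase is still active, and it extends primers that pair at the lower temperature. The tube acquires double-stranded by-products that the digestion cannot remove.

Consider also blood collected in citrate and left on a rotating mixer. Its platelets gradually clump, so fewer are counted, and after a few hours a healthy person can appear mildly deficient. In both tubes, components left together turn the original form into something else.

**Exercise**

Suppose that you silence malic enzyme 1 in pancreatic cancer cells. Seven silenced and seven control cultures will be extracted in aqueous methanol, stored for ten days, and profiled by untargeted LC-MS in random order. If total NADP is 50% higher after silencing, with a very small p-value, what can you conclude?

**Solution**

Only that the stored extracts give different signals. The cofactors probably decay, dropping out of the count as platelets do, and interconvert, creating material after harvest as the polymerase does. Silencing may alter these reactions, or how well the molecules ionise. A consistent bias gives a small p-value too, so the apparent compensation could conceal a shrinking pool. Unlike the platelet error, this one has no established direction.

An untargeted result cannot by itself establish which way the NADP pool moved. First ask whether precursors and products of NADP-dependent reactions tell the same story. Then prepare about five fresh cultures per group, because recalibrating old extracts restores nothing. Stop their enzymes with cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. After three minutes on ice, add about 9 µL of 15% ammonium bicarbonate per 100 µL. Measure both forms that day by targeted LC-MS, with recovery checked in both groups. If the methods disagree, use the targeted result and report the discrepancy.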